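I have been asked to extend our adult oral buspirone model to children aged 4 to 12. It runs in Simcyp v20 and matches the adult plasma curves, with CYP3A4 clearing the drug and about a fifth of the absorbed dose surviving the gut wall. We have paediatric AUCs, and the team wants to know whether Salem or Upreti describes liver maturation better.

Switching liver profiles would change two organs. By default, Salem brings a maturing intestinal CYP3A4 curve, while Upreti brings no intestinal ontogeny. Buspirone exposure varies almost inversely with gut activity, so too little gut enzyme could make a sound liver profile look wrong. I will enter the gut curve myself, running each liver profile with maturing, flat and Upreti intestinal curves. Evidence for Upreti in both organs is thin and mixed, so I will check all six runs for predicted/observed AUC near one and no trend with age.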